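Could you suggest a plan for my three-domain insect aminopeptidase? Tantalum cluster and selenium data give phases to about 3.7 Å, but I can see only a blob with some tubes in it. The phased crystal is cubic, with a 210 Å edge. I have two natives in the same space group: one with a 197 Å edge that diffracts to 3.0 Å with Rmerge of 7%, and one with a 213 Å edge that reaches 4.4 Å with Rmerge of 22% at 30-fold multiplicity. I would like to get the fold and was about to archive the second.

Make the 213 Å crystal your first partner for cross-crystal averaging, starting from a near-identity operator. Its edge differs by only 1.4%, and its high Rmerge largely reflects multiplicity. Your sharper crystal has shrunk by 6%, so its domains may have shifted, and one operator with a crude mask would blend mismatched density. Support for this order is slim, so check that new helices and connections appear. Then cut out the three domains' improved densities, place each separately in the 3.0 Å data by molecular replacement, and calculate phases there.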